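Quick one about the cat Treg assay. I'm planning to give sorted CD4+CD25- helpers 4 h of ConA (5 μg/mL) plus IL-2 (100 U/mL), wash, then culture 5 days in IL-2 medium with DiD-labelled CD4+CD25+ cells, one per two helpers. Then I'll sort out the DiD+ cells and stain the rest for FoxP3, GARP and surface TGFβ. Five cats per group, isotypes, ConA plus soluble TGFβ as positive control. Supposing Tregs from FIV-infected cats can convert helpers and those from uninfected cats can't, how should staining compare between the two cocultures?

Helpers cultured with Tregs from FIV-infected cats should show clearly higher percentages of FoxP3, GARP and surface TGFβ staining, moving towards your soluble TGFβ control. Helpers cultured with Tregs from uninfected cats should stay at the lower level typical of activated cells. Expect a subset of the DiD-negative cells to convert, with the three markers tending to rise together.

I did wonder whether ConA and IL-2 could produce that phenotype on their own, since activation can transiently raise FoxP3 in conventional T cells. But both cocultures get the same pulse, wash and IL-2, so that contribution is a shared background and can't create a difference between them. To hide a real difference, it would have to push all three markers close to their ceiling. That is unlikely five days after a four-hour stimulus. IL-2 supports survival and TGFβ-driven FoxP3 expression but is a poor converter by itself, and ordinary activated helpers display little GARP or surface TGFβ. The uninfected-Treg arm may therefore sit somewhat above the isotypes without that meaning conversion.

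What differs between the arms is the signal supplied by the Tregs. The likely mechanism is that Tregs activated during FIV infection present GARP-bound TGFβ to helpers made responsive by ConA. That induces FoxP3, and the converted cells then display their own GARP and TGFβ. Removing the DiD-positive cells lets you attribute the staining to the former helpers.

Use the same gates throughout and compare the percentage positive for each marker, treating each cat as one replicate. The uninfected-Treg coculture gives you the activation-matched baseline, and the excess above it in the FIV arm is your readout of phenotypic conversion.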